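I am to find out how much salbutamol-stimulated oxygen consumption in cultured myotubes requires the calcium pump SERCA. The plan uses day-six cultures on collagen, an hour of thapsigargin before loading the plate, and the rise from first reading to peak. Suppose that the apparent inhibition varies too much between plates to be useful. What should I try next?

More replicates are tempting, but my zero point comes from cells that have already been treated. Whenever treatment can move a reference, its movement gets reported as a change in the response. Immunologists meet this when degrading a protein increases the display of one of its fragments, but also, probably because fragments are limiting, the total of the surface molecule that carries it. Correcting by that total understates the gain.

My equivalent of that total is resting respiration. Thapsigargin can lift it in UCP1-knockout brown fat cells while leaving the stimulated peak alone. I don't know that myotubes behave this way, but if they do, more plates would only give me a precise estimate of false inhibition.

So I'll move the drug addition into the run. I'll record untreated respiration, follow thapsigargin or vehicle for an hour, then add salbutamol and read through the peak. I won't subtract drug-only wells, since they would carry the same shift. I'll claim dependence only if the peak, measured from the pre-drug rate, falls in cells that remain healthy.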